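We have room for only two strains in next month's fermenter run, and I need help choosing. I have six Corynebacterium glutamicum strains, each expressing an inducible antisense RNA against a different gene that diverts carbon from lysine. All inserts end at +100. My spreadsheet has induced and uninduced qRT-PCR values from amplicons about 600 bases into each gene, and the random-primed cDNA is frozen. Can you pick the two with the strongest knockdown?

I would run one more plate before choosing. Antisense can deplete the stretch it binds while leaving the rest of the message nearly untouched. Your spreadsheet could therefore put the best strain last simply because its downstream RNA is stable.

For each gene, design a forward primer around +10 to +30 and a reverse around +160 to +200. The product crosses the end of the targeted region, so it reports message still continuous there. Keeping the reverse primer outside also prevents amplification of antisense and plasmid.

Run these pairs on your frozen cDNA. Take target minus reference Ct, subtract the uninduced difference from the induced difference, and rank by 2^(−ΔΔCt), smallest first. For the leading strains, check that an equal mix of induced and uninduced RNA gives their average linear signal, since antisense interference could exaggerate a drop.

Local depletion has limited, mixed support and may not occur in Corynebacterium. Compare the new values with your old ones without averaging them. If they agree, your original ranking stands. If they differ, choose using the validated boundary assays.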